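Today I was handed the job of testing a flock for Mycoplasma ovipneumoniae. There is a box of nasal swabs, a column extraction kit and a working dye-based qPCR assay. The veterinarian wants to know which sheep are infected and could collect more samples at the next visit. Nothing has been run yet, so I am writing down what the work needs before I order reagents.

A tenfold dilution costs only about 3.3 cycles, whereas inhibition in a nasal extract can cost the whole signal. My instinct is to load the strongest template, but these swabs gather mucus, debris and host cells, and I cannot count on the column to remove their effects. Diluting might give me several times more positives.

I will therefore order enough mix to test everything at full strength and at one tenth. A correct melt peak in either well will count. I will subtract the full-strength Cq from the diluted one and flag gaps well below 3.3. I must also tally the samples that appear in only one well, since looking only at pairs would hide the worst cases.

The expected gain rests on little evidence and may not hold for my reagents. If I see normal gaps and no rescues, I will drop the dilution.

I will also request nasopharyngeal swabs, which offer more organism with less background DNA and inhibition. Otherwise I could still miss most carriers, and could report only detectable shedding.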